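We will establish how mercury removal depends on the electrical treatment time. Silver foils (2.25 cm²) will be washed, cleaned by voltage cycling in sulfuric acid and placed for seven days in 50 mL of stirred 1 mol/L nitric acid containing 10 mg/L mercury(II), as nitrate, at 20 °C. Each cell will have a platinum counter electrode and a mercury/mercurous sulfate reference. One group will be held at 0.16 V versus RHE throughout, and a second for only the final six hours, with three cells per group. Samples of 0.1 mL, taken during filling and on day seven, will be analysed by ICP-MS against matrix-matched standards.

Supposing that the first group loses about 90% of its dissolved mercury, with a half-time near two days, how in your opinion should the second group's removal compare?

The second group's silver sits in mercury(II) solution for 162 hours before any potential is applied, and silver is not inert there. It can reduce mercury spontaneously, forming an amalgam and releasing silver ions. Removal therefore begins when the cells are filled.

If only the powered time counted, six hours at a two-day half-time would remove about 8%. For that prediction to hold, the spontaneous reaction would have to be negligible over nearly a week.

The energetics give no reason to expect that. The standard potentials are about 0.85 V for mercury(II)/mercury and 0.80 V for silver, and dilution widens the gap because the silver potential falls twice as steeply with concentration. The solution starts at about 50 µmol/L mercury. After 90% removal by displacement, the two couples would lie at roughly 0.69 and 0.56 V, still favouring deposition, and amalgam formation favours it further. Capacity is no obstacle either, since each cell contains only 0.5 mg of mercury, which would displace roughly 0.5 mg of silver. The foil is freshly cleaned, the solution is stirred, and nitrate does not form an insoluble silver coating.

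The second group should therefore lose far more than 8%, probably most of its mercury, and may approach the first group's 90%. How close it comes depends on the open-circuit rate as the amalgam layer grows, which these figures do not establish. Similar endpoints would not mean that six hours of electrical treatment achieves what seven days does.

Add a silver-foil group that is never polarized, and sample the second group immediately before switching on. Measure dissolved silver in those samples too, since displacement should release about two silver ions per mercury atom deposited. To isolate treatment time, immerse the foils under potential control only when treatment begins, and sample as it ends.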